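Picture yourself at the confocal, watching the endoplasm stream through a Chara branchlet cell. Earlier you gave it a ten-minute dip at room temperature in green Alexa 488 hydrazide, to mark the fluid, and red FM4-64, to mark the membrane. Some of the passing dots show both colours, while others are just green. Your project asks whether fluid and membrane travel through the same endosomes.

It is tempting to announce two routes. But you only know when the dyes entered the dish. When did each reach the membrane? There is a wall in the way, and if it detains one dye longer, the first vesicles leave with just the other.

So we make the cell wait. Cool it for ten minutes, then keep it on ice for 45 minutes with both dyes, Alexa at 2 mM and FM4-64 at 10 µM. Endocytosis stops while they soak through. Save one dye for the warming step and you lose the benefit.

Now wash in ice-cold medium, verify that nothing has been internalised, and warm for about 40 minutes. Ask what fraction of green dots are red too. Expect nearly all, whereas a short warm pulse can leave a third or more without red.

The evidence is slim, and we have changed duration along with temperature, so the wall's role is unproven and some sorting remains possible. Run both loadings yourself, with equal chases, before interpreting any green-only dot.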